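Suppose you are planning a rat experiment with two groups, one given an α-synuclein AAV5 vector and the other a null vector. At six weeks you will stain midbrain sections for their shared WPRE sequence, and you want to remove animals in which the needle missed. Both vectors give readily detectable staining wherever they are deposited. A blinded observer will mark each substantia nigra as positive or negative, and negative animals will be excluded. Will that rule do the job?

A hurried verdict would reject this rule as unfair to the controls, and that would throw away a perfectly good check. You can see where the worry comes from. With self-complementary AAV5-CBh vectors in rat midbrain, the null produces less dense WPRE staining than the α-synuclein vector, even at one and a half times the dose. If you ranked delivery by density, or imposed one density cutoff on both groups, you could condemn well-injected controls.

But look at what our observer writes down. It is only yes or no, and both vectors are easy to detect. A lightly speckled nigra is positive, and so is a dark one. The difference in strength never enters the score, and nobody is claiming that the groups received equal amounts.

So work as you normally would. Sample sections through the whole nigra, run positive and negative control probes so that failed staining cannot masquerade as a miss, and keep the slides coded. Then retain the rats with nigral signal and exclude those without it.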